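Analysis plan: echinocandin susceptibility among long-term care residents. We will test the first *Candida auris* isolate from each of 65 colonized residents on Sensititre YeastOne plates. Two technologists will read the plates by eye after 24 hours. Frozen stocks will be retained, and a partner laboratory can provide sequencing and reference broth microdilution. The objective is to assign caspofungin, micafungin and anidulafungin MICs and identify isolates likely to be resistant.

The usual endpoint, the first purple or blue well, can overcall caspofungin resistance because inhibited wild-type cells may remain metabolically active enough to turn the entire row pink. Mutants produce the same appearance.

**Primary reading.** For entirely pink caspofungin rows, readers will disregard color and examine the well bottoms with a magnifying mirror. They will record the lowest concentration with roughly half the growth of the drug-free control or less, labeled as a growth endpoint. A result will be off-scale only when no well qualifies. Other caspofungin rows will be read at the first purple or blue well, disregarding pink wells above it.

**Classification.** Caspofungin alone will never establish resistance. Micafungin and anidulafungin will be read by color, and either MIC above 0.25 mg/L will trigger *FKS1* sequencing. The tentative 4 mg/L breakpoint can miss a quarter to a half of mutants.

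**Validation.** These off-label rules have limited support. Blinded readers will record both endpoints for sequenced mutants and wild types, including all-pink examples. We will assess errors in both directions against genotype and reference microdilution from the same suspension.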